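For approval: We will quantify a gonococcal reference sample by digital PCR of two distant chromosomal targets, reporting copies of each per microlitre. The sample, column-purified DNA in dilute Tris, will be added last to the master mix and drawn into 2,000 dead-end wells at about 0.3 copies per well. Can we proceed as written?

Comments: Saturation is no threat at 0.3 copies per well, since most wells will stay negative. Combining sample and reagents ahead of partitioning matters when the count relies on a fragile package keeping its contents together. Whole gonococci can lyse in PCR mix and scatter their DNA, which is why they are loaded before it. Your sample, however, is already purified, and you are counting target copies. Premixing is the standard, sound way to distribute those at random.

1. Combine the DNA with primers, probes and master mix at a final 1x, and mix well.
2. Load in one pass, seal with oil, and cycle with the usual no-template control.
3. For each target, take the negative natural logarithm of the fraction of negative wells, divide by well volume, and multiply by the total dilution.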